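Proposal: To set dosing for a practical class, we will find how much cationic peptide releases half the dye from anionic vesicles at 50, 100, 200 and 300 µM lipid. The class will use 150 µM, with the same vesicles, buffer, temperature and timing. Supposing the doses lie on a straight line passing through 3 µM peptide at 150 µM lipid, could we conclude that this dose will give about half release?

Review: Lines like this are often used to turn an effect into an amount bound, which is hazardous because the effect probably reflects later events too. Partition coefficients obtained from leakage can be severalfold above those from tryptophan spectra, and a claim about binding would need free peptide measured at the relevant concentrations.

Your conclusion, though, goes from measured leakage to predicted leakage, within the calibrated range and under identical conditions. The line's parameters may well misdescribe binding, but the dose would be the same whatever fraction of it was actually on the membrane.

So yes, you could. Fit the four doses as planned, read off the value at 150 µM lipid and, if it is 3 µM, put that in the handout.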